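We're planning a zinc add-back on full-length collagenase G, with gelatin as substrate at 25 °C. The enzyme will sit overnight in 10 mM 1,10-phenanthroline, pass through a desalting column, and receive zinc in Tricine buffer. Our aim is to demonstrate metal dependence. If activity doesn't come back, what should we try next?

A failed restoration has two readings: you returned the wrong thing, or the removal left something that can no longer be repaired. In the second case, adjusting what you return only uses up material.

Your stripping step could be such a removal, making a zinc enzyme appear indifferent to zinc. In the isolated peptidase domain of collagenase T, phenanthroline can cause a loss that zinc and calcium fail to reverse, singly or together. Distorted zinc ligands are one untested explanation. After EDTA, the two metals together raise the remaining activity about fourfold. Not every lab finds this, and it isn't established for full-length enzymes or gelatin.

I would therefore start again with fresh enzyme and compare chelators. Run 10 mM EDTA beside phenanthroline and a mock, overnight at 4 °C. After desalting, test no metal, zinc, 10 mM calcium and both, titrating zinc around 10 µM because Tricine binds it. Allow for activity surviving the strip, and judge each recovery against the mock supplied with both metals.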